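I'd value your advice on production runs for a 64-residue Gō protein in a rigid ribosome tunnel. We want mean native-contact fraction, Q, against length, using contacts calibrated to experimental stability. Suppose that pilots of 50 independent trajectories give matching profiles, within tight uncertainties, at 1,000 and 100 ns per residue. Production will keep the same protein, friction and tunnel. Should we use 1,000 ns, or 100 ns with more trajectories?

Trapping by excessively strong contacts is the common concern, and your calibration answers it.

Choosing the quicker feed into a narrow channel does raise the possibility of a jam. A growing chain can gain spurious native contacts, apparently when residues enter faster than their predecessors diffuse away. But that requires the addition rate to be outrunning transport, in which case allowing ten times longer should lower Q.

In your supposition it doesn't, at any length. Agreement with a tenfold slower profile is just what qualifies an interval for use, and you are changing nothing that might move the threshold. Run production at 100 ns per residue and put the savings into more independent trajectories.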